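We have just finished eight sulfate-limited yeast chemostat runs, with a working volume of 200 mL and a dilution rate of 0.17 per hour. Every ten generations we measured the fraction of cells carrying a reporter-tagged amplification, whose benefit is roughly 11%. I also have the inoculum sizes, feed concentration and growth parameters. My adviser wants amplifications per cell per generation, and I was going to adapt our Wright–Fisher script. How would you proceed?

Model the vessels explicitly. With a benefit that large, your script can match the sweep and its selection coefficient while confidently returning around four times the true rate.

1. Give ancestors, carriers and competing mutants Monod growth, tracking sulfate supply, uptake and outflow. Set the carriers' maximum growth rate to the ancestor's times (1 + s/ln 2), where s is their benefit.
2. From inoculation onward, draw Poisson births, washouts and mutations.
3. Train a spline-flow posterior estimator on 10,000–100,000 simulations spanning broad log-uniform priors.
4. Fit each run separately, and report those rates as model-dependent.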